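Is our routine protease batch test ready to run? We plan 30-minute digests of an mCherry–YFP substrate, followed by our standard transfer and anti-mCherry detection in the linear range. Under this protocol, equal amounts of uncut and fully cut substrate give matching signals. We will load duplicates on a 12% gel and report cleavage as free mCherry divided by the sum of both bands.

Any calculation that adds a product's signal to its precursor's assumes that a molecule of each counts the same. Where the product responds weakly, conversion looks too low. With anti-mCherry blots that shortfall can be severalfold, enough to fail a good batch of enzyme.

It requires a difference in response, though, and your cut and uncut material give the same signal with this substrate, antibody and transfer. In the corrected formula, P/(P + kU), your relative response k is 1, which leaves exactly the product-over-total ratio that you propose. Run the test as written and report those percentages.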